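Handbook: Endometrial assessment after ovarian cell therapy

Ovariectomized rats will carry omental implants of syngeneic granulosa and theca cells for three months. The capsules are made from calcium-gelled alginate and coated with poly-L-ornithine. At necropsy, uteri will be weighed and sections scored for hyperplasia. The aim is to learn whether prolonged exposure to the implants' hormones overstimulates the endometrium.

1. Measure estradiol and progesterone weekly to day 90 against intact and empty-capsule controls. In some such implants, estradiol wanes from about day 40–60 despite continued uterine benefit, so benign histology could reflect diminishing exposure.
2. Inspect explants for mineral, because viability alone misses the problem.
3. If only estradiol keeps declining, compare strontium gelling with calcium before faulting the cells. Strontium prevents this decline, but needs its own uterine safety assessment.
4. Because laboratories' outcomes vary, follow your own curves, and score safety with whichever gel sustains estradiol.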